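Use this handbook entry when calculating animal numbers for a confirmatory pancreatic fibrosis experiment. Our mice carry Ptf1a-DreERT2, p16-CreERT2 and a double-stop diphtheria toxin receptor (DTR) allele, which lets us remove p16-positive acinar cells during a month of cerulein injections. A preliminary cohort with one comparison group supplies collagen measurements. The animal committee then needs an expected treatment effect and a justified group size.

1. Estimate the effect against Ptf1a-DreERT2 DTR littermates. Dre leaves acinar cells generally behind one stop, whose leak could cause toxin-driven scarring. Controls without Dre miss this, understating benefit and inflating animal numbers.
2. Match tamoxifen, toxin and cerulein, because omitting either of the first two conceals the damage.
3. Check these controls for cell death and collagen without cerulein, with and without toxin, since the only evidence is tentative and from liver.
4. Calculate group size only if background is well below the expected effect, and record that p16-CreERT2 remains unmatched.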